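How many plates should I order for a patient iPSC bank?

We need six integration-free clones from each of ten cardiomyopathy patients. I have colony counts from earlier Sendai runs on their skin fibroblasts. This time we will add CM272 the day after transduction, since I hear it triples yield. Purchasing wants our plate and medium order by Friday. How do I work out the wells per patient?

Most people would triple their old colonies per well and add a few spare plates. That could leave you without a single clone, because CM272 given after Sendai can prevent colony formation altogether.

The gain you heard about applies to lentivirus and episomal plasmids. CM272 helps reprogramming factors bind chromatin, but it cannot replace them. It also turns on type I interferon response genes, which probably stop the RNA replication Sendai needs to supply those factors. Your spare plates would fail for the same reason as the rest.

1. Settle the vector before ordering. Keep Sendai without the drug, or give the drug after episomal transfection. Lentivirus integrates, so it does not suit your bank. Pretreating and washing out before Sendai is untested, and antiviral genes are already on after two days.
2. For Sendai, calculate wells = clones needed ÷ (untreated colonies per well × fraction of colonies that become usable clones). Do this for each patient, round up and add your usual margin. Episomal delivery would need its own baseline.
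3. If you go episomal, begin with 200 nM for 48 hours. Titrate until H3K9me2 falls relative to total H3 while the cells keep dividing. A little over 300 nM can halve growth.
4. Near day 30, divide colonies by cells seeded and compare with vehicle for the same patient and vector. Order medium for the full period, since colonies will not come sooner.
5. If you still want to try the drug with Sendai, measure OAS1, MX1 and MX2 after treatment. If they rise, budget for zero colonies from that combination. Limit it to three treated and three vehicle wells, and follow vector RNA and viability through week one. Healthy cells losing vector RNA suggest antiviral restriction.

Evidence for this failure is thin, and interferon is not a proven cause. The pilot lets you check without risking the bank.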